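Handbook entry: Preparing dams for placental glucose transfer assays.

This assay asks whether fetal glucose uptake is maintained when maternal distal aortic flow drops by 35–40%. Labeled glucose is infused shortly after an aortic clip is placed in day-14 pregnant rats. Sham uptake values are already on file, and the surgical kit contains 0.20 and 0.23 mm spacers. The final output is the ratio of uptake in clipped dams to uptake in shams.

1. Obtain a 0.43 mm spacer to start with. The kit's sizes nearly occlude the aorta, removing roughly 85% of flow or more, so your ratio would describe severe restriction.
2. Verify the gap in pilot dams, because it is only approximate. Under steady anesthesia, record with a distal transit-time probe for ten minutes before clipping and five after.
3. Calculate 100 × (1 − flow after / flow before) to get each dam's percentage loss.
4. Adjust until that loss is 35–40% before infusing tracer. Move gradually, since flow changes nonlinearly with gap.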